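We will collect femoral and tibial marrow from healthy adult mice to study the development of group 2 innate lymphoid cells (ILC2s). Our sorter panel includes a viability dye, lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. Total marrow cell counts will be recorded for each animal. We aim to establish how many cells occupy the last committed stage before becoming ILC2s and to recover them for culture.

The target will be defined as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, at any level of α4β7. This integrin is high on uncommitted ILC progenitors (ILCPs) but falls as IL17RB appears, so the conventional α4β7⁺ gate would seriously undercount late precursors. IL18Rα persists through commitment and is lost only after ST2 appears, so selecting IL18Rα-low cells would also discard them.

Each sample will be processed as follows.

1. We will select live singlets negative for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
2. We will retain CD127⁺ CD135⁻ events, recording α4β7 and CD25 without gating on either.
3. We will select ST2⁻ IL18Rα⁺ cells. CD25 cannot replace ST2, because roughly one ILC2 in twenty lacks it.
4. We will collect the PD-1⁻ IL17RB⁺ quadrant. PD-1⁺ IL17RB⁻ ILCPs and double-positive early committed precursors will be counted separately.
5. We will multiply the target's fraction of live singlets by the viable marrow count.

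Fluorescence-minus-one controls will set the boundaries. ILCPs will provide the positive reference for PD-1 and IL18Rα, and ILC2s for ST2 and IL17RB.

For validation, we will overlay α4β7 across the three fractions, expecting high expression on ILCPs and low expression on late precursors. Before adopting any extra gate, we will backgate to measure the targets it removes. A separate aliquot will be checked for absence of T-bet and RORγt. GATA3 will not define the stage, since it is already high in ILCPs and dips somewhat in late precursors. Sorted cells will spend five days on OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml), after which most progeny should be CD25⁺ ICOS-high ILC2s.

Evidence for this stage order is limited, and claiming that every cell is committed would require clonal assays. Other tissues, inflammation or other species would require revalidation.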